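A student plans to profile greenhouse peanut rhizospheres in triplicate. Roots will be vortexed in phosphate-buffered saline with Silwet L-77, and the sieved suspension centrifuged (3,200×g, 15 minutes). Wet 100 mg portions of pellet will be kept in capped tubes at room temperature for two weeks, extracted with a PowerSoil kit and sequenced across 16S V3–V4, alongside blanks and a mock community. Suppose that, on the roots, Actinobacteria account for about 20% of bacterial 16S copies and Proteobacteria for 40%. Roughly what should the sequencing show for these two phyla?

The step I would look at hardest is the two-week wait. The idea that soil tolerates room-temperature storage comes from bulk soil, where most cells are short of carbon, growing slowly and often limited by water. Your pellet lacks those protections. It is wet, freshly disturbed and enriched in exudates, mucilage and damaged root cells, and it contains organisms selected for rapid growth on those foods. Neither PBS nor residual Silwet is a preservative.

It would take little growth to matter. If Proteobacteria doubled just once while everything else stayed constant, they would rise from 40% to 57%, and Actinobacteria would fall from 20% to 14%. Pseudomonads and enterobacteria can double within hours, so two weeks allows both a bloom and later succession. The wet pellet may also become oxygen-poor inside, disadvantaging the mostly aerobic Actinobacteria and favouring fermenters, including some Firmicutes. DNA from dormant and dead cells will soften the shift, but is unlikely to hide it. Blanks and a mock community will look fine because they do not undergo this growth.

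Incomplete lysis of Actinobacteria and primer bias could also move the figures. With bead beating, I would expect these to be smaller effects, and the mock community gives you a partial check on them.

You should therefore not expect the sequencing to reproduce 20% and 40%. My best estimate is Proteobacteria overrepresented, very roughly 50% or more, and Actinobacteria down to around 10–15% or less. The size, and even the direction for either phylum, depends on the succession in the tubes, so you could not correct it afterwards, however well the triplicates agree. Freeze the pellets immediately at −80 °C, or at −20 °C if necessary, or extract them that day. If ambient storage is unavoidable, use a nucleic acid preservative and check it against immediately frozen portions.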